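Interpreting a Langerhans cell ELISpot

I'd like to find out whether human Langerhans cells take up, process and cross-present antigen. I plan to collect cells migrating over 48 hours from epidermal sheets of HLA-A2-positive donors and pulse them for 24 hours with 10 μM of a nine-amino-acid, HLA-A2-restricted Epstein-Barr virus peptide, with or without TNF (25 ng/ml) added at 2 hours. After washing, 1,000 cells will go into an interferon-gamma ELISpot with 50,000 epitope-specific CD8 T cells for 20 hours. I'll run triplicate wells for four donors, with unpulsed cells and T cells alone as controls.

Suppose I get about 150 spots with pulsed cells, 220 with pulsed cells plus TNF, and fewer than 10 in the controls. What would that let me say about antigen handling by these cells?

I first ask what the cells must do to this peptide before a T cell can see it. At nine residues, it is already the finished epitope, so it can bind surface HLA-A2 by exchange without being internalised, cleaved or transported.

Could that account for all the spots? Specific CD8 T cells commonly recognise targets pulsed with nanomolar peptide, and 10 μM is roughly a thousandfold or more above that. I would expect almost any HLA-A2-positive cell to work. Washing leaves bound peptide in place, and neither control distinguishes the routes.

I also wonder whether the rise from 150 to 220 implies better processing. TNF can increase surface HLA, costimulation, adhesion and survival, which could readily give this roughly 1.5-fold gain with processing unchanged.

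So I could say that these cells display supplied peptide and stimulate specific T cells, more effectively after TNF, but nothing about uptake, processing or cross-presentation. To test those, I would use whole protein or a purified long peptide extended at both ends of the epitope. Cells lightly fixed before pulsing should fail to present that antigen while still presenting the nine-mer, which becomes the positive control.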